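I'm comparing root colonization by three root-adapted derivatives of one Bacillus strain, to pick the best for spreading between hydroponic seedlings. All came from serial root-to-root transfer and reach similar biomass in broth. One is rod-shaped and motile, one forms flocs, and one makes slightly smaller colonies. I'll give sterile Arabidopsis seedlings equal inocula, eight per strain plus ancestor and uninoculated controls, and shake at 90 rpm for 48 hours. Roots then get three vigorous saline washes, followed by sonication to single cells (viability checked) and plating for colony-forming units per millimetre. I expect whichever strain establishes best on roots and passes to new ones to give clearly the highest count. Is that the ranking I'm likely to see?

The plan measures viable cells that remain on a root after 48 hours of shaking and three vigorous washes. The issue is whether that count will follow the ability to spread between seedlings.

Several ordinary concerns are covered. Similar biomass in broth makes a gross difference in growth yield unlikely, despite one strain's smaller colonies. Sonication to single cells with a viability check prevents flocs on the root from being counted as single units. Normalizing to length allows for root size, and eight seedlings per strain with both controls should reveal large differences.

The strains' history is less reassuring. Serial root-to-root transfer rewards a whole cycle of attaching, growing, leaving and attaching again. A lineage can succeed by holding on in large numbers, or by releasing cells that readily settle elsewhere. All three derivatives passed that selection, and their different forms suggest that they may have done so in different ways.

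The assay does not treat those routes equally. Shaking delivers inoculated cells to the root, removing much of the benefit of swimming. The washes then discard loosely associated cells, which may be the ones most likely to reach another plant. The floc former could score highest through cohesive growth while releasing few colonists, or score poorly because its clumps wash off whole. The motile strain could leave a modest count and still spread best. Its motility does not prove that it will, and small colonies say little about the third strain's dispersal.

Could attached numbers still serve as a proxy? They would if all strains released similar fractions of their cells and those cells established equally well. Yet flocculation and motility bear directly on both steps, and with no uncolonized seedling to reach, neither is measured. More replicates would only sharpen the ranking for retention.

I would therefore not expect the best spreader to give clearly the highest count, and the counts may be close or ordered differently from spread. Make transfer the deciding measurement. Move each colonized seedling, gently rinsed, into fresh medium with a sterile recipient, using the spacing and flow of the intended hydroponic system. After a fixed, short interval, apply the existing counting procedure to both roots, and choose the strain that establishes best on the recipients.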